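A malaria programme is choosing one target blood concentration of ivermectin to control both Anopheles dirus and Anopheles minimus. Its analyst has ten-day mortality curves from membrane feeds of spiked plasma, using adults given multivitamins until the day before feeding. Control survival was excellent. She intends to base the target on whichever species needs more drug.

**1. Can these curves set the target?**

No. Plasma understates whole-blood killing in An. dirus and overstates it in An. minimus. Controls cannot reveal this, and one correction cannot serve both.

**2. How does diet affect the decision?**

Extended vitamins can inflate the An. dirus LC50, exaggerating the drug requirement.

**3. What should she request?**

She needs new curves for each species in fresh whole blood, with vitamins for only 48 hours after emergence, then sucrose. This appears to support survival with little inflation, which a sucrose-only group should verify.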